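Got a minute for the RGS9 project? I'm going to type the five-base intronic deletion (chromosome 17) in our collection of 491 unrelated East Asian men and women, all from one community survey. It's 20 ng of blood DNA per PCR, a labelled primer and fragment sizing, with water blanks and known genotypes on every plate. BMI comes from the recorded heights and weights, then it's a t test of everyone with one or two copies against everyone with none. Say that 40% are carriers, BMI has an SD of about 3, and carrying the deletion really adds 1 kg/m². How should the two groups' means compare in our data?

With 40% carriers, you will have about 196 people with the deletion and 295 without. The standard error of the difference in mean BMI is then 3 × √(1/196 + 1/295), or about 0.28 kg/m², so a true effect of 1 is about 3.6 standard errors. What matters next is whether anything else differs between the groups enough to shift that.

Ancestry is the main candidate, since it can track both allele frequency and BMI. But even if carriers were enriched by ten percentage points for a subgroup averaging 1 kg/m² heavier, the bias would be only 0.1 kg/m². Erasing your effect would take far stronger structure than is likely among unrelated East Asian participants from one community. Sex and age should be roughly balanced for an autosomal variant, and their contribution to the scatter is already in your SD.

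Measurement errors also need to cancel. Heights and weights come from the same survey and were recorded without knowledge of genotype, so a shared offset drops out. Genotyping errors would instead shrink the difference, but miscalling 2% of people would cost only roughly 4% of the effect. A five-base difference is easily resolved by fragment sizing, 20 ng of blood DNA is ample, and your blanks and known genotypes cover contamination and sizing shifts. Confusing one deletion copy with two would not even change a person's group.

Expect the carriers' mean to be about 1 kg/m² higher, for example 24 against 23. About 95% of samples like yours would give a difference between roughly 0.5 and 1.5 kg/m². An observed difference of exactly 1 would give t of about 3.6 and a two-sided p of about 0.0003, and your power at the 0.05 level is about 95%. The planned comparison should show the effect clearly.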